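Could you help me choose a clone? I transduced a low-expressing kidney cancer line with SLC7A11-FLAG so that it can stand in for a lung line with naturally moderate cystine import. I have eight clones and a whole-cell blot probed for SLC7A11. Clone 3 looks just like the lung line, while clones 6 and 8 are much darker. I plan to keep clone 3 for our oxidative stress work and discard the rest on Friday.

Keep the darker clones, because your best match may be among them. Clone 3 probably imports less cystine than the lung line. Even at moderate expression, added SLC7A11 tends to deliver less uptake than the same amount of endogenous protein. It probably has to compete with other transporters for SLC3A2, which it needs to reach the surface, and your blot also counts whatever stays inside.

1. Plate the clones, the parent and the lung line together in 12-well plates, without stress.
2. Add medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well, and stop within the linear range. Include erastin wells to check specificity.
3. Divide each line's background-corrected counts per cell by the parent's.
4. Choose the clone whose ratio matches the lung line's, however dark its band.
5. Confirm that the two respond similarly to peroxide.

The evidence for this shortfall comes from a few lines with C-terminal tags, so there is no dependable correction factor. Your own counts must decide.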